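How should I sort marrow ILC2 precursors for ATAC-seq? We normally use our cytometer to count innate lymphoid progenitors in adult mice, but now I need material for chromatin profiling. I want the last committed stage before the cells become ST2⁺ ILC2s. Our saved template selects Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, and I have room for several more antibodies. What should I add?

**Best answer:** Delete the α4β7 gate from your template first. In mouse marrow, this integrin declines as IL17RB comes on and remains low while PD-1 disappears. Your template would throw away most of the cells you want, so the library would represent a small, possibly atypical remainder.

Add ST2, IL18Rα, PD-1 and IL17RB. From live Lin⁻ CD127⁺ CD135⁻ singlets, take ST2⁻ IL18Rα⁺ events, then sort the PD-1⁻ IL17RB⁺ quadrant. Place the boundaries with fluorescence-minus-one controls.

Keeping IL18Rα⁺ cells may feel odd, but the receptor stays on through ILC2 commitment and is lost only after ST2 appears. Use ST2 itself to remove ILC2s, since a few lack CD25 and would slip through a CD25-negative gate.

Before making libraries, check that α4β7 is lower on your targets than on PD-1⁺ IL17RB⁻ uncommitted progenitors. Also culture some on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF, expecting mostly CD25⁺ ICOS-high progeny after five days. Evidence for this stage order is limited, and proving that individual cells are committed requires clonal assays.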